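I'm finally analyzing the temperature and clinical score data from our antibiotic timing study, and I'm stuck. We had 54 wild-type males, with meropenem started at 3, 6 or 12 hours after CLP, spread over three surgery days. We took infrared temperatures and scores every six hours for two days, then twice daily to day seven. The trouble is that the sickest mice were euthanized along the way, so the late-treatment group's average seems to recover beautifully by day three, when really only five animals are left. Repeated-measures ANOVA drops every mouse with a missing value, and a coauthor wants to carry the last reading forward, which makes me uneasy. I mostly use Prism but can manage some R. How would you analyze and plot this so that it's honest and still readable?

Make survival the main result, using Kaplan-Meier curves and a Cox model stratified by surgery day, counting humane euthanasia as an event. Skip carrying readings forward, which invents data.

Plot individual temperatures and scores in one panel per group, marking each euthanasia and showing numbers alive underneath.

For a comparison including all 54 mice, rank them at one or two times, such as 24 and 72 hours. Deaths rank worst, earliest first, followed by survivors ordered by score or temperature. Use Kruskal-Wallis with Dunn's test in Prism, or R's coin package to block by surgery day, and disclose that these times were chosen afterward.

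Prism's mixed-effects model tolerates missing values but implicitly extrapolates beyond death, so reserve it for early temperatures. Label later averages as survivors only.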